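Adding more of one component does not enlarge the pool of things that it needs, and may leave less for everything else using that pool.

A purified oxygenase, for instance, can be assayed in a cell extract that provides its helper proteins. A small dose works, while a large one can look dead. The excess probably spreads the helpers so thinly that few enzyme molecules assemble a full set.

The cystine transporter SLC7A11 also needs a helper, in this case to reach the cell membrane. Engineered cells tend to transport less than their protein level predicts, probably because other transporters already use that helper. In both systems, a fixed background supply appears to limit the return.

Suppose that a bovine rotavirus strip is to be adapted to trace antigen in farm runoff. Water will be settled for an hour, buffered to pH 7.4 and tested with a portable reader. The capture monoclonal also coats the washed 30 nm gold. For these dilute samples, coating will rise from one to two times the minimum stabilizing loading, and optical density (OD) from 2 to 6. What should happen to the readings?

The plan increases demand on a resource needed at two successive steps, so the later step may go short. Viral epitopes stand where the helpers stood, and the conjugate is the added protein. If it fills them during migration, the line will retain less virus. Readings could fall, and contaminated drains could be recorded as clean.

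Either change can thus weaken a same-antibody line, probably by masking, and neither washing nor multiple epitopes rules this out. A rise is also possible, because results differ between laboratories. Some strips favour OD 0.5, whereas others improve until background limits them to OD 4–6. To find out, combine loadings of 0.5–2 times the minimum with OD 0.5, 1, 2, 4, 6 and 8, holding volume and antigen constant. Read duplicate weak positives and blanks in runoff. Fading as detector rises would suggest masking. Adopt the strongest stable combination with clean blanks, and compare its detection limit with the original by replicated dilution.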